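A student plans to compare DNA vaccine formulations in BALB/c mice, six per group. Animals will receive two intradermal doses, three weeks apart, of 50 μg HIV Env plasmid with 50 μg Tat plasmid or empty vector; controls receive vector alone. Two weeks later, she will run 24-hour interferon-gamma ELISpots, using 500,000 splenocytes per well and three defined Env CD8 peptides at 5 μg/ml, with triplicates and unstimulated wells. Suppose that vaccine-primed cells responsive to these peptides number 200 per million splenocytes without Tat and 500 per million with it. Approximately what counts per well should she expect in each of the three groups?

We start with the cells in each well. Since 500,000 is half a million, 200 responsive cells per million gives us 100, and 500 per million gives us 250. We assume each makes about one spot, which is reasonable after 24 hours with defined CD8 peptides at 5 μg/ml.

Could T cells raised against Tat add spots by recognising the Env peptides? To imitate the difference, they would need to supply 150 spots per well. That would require substantial cross-recognition of one of just three short peptides from an unrelated protein, and we have no reason to expect it. There is no Tat in the wells, and any spontaneous secretion would show up without peptide.

We should also consider crowding. A standard well can resolve roughly several hundred spots, so merging might trim the higher count slightly but would not hide the difference.

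She should expect about 100 spots per well for Env plus empty vector, about 250 for Env plus Tat, and only background for vector alone, roughly 0 to 10. The first two figures are after subtracting unstimulated wells and represent a 2.5-fold increase, assuming the three peptides are pooled.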